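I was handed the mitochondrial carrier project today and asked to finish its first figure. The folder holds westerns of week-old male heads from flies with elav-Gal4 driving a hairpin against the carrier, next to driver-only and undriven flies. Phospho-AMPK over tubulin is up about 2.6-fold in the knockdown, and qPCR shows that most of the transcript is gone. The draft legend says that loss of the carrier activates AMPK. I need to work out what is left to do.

What else separates these flies from their controls? They are the only ones making a hairpin, and that alone can push head phospho-AMPK up two- or threefold. My 2.6 is therefore inconclusive. The qPCR only tells me that the transcript fell, and a second hairpin could repeat the same artifact.

Above all, I need elav-Gal4 driving a GFP hairpin of the same type, in the same vector, site and background. An empty landing site expresses no hairpin, so it won't do. I'll add two hairpins against unrelated genes, keep the old controls, rear everything together and run shared gels, probing total AMPK too.

GFP divided by driver-only will give me the artifact. I want my own number, since the effect has not been widely tested. Carrier divided by GFP is the result I'll test and report with a confidence interval. If GFP came out at 2.0, I would have just 1.3-fold left.

The legend waits until the carrier clearly exceeds the control hairpins and a mutant backs it up.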